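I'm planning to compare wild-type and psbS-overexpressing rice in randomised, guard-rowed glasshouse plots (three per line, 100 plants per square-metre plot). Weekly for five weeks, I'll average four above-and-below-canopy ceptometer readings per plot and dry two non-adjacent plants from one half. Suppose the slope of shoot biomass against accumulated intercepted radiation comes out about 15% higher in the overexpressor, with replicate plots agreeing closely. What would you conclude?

The first thing I notice is that you're harvesting from the canopy whose light interception you're measuring, so you'll be making gaps. How much could that matter? Two plants a week for five weeks is ten out of a hundred, and only about eight are gone before the last harvest. They're non-adjacent, tillering neighbours will spread into the spaces, and the other half of the plot stays intact. I'd roughly expect interception to fall by a few percent at most, mainly late on.

More importantly, both lines are thinned identically, so any bias should move both slopes in much the same way. To manufacture a 15% difference, the gaps would have to affect one line far more than the other, and nothing here suggests that.

So, with randomised, guarded plots agreeing closely, I'd conclude that the overexpressor has about 15% higher radiation use efficiency under your glasshouse conditions, producing more shoot dry matter per unit of light intercepted. I'd report the slopes with a confidence interval on their difference, using plots as the replicates.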